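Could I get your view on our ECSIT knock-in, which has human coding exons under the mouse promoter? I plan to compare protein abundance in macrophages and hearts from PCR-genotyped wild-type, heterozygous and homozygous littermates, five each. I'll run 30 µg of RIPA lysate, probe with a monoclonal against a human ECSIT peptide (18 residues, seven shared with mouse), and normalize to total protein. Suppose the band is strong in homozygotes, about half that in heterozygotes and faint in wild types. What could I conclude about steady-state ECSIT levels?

Only seven of the 18 peptide residues are shared with mouse, and that worries me. A monoclonal recognizes one short epitope, where even a single substitution can sharply weaken binding. For a fair comparison, its epitope would have to sit almost entirely within those seven residues, which is unlikely with eleven differences around them.

So what would I see if all three genotypes made identical amounts of ECSIT, but the antibody barely recognized the mouse protein? Two human alleles would give a strong band, one would give half, and none would give a faint band. That's exactly your pattern, and neither total-protein normalization nor more mice would separate it from a real increase.

You can conclude that human ECSIT is expressed and scales roughly with allele number, but you can't say whether total ECSIT is higher, lower or unchanged relative to wild type. I'd reprobe with an antibody against an identical region, checked on equal amounts of both recombinant proteins, or quantify shared peptides by targeted mass spectrometry.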